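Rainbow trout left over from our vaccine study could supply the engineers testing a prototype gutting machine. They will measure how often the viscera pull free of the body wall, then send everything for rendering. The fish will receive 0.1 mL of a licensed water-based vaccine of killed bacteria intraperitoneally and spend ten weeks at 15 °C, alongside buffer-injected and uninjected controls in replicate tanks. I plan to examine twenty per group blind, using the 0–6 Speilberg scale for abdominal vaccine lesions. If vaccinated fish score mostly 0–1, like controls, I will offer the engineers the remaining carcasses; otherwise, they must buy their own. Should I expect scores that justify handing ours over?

Adhesions are what would matter to the engineers, since tissue binding the viscera to the body wall would change how readily they pull free. Would this injection produce them? The severe abdominal lesions associated with fish vaccination arise mainly from oil adjuvants, which hold antigen in persistent droplets and sustain granulomatous inflammation and fibrosis. A water-based vaccine leaves no such oil depot.

Could the killed bacteria do lasting damage alone? They will draw neutrophils and macrophages into the cavity within days, but they cannot multiply, and 0.1 mL of aqueous suspension disperses readily. As the bacteria are engulfed and cleared, the stimulus fades, leaving little to turn early fibrin into permanent fibrous bands.

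Might lesions still be developing when the fish are examined? Ten weeks at 15 °C is 70 days times 15, or 1,050 degree-days. That is ample time for acute inflammation to settle in trout. Immunity will persist, but immune memory does not require continuing peritonitis, so I see no reason for a late surge. The needle could leave a small local tag, but that would generally score low, and comparing buffer-injected with uninjected fish would reveal it.

Could twenty fish give false reassurance? If 15 percent had substantial adhesions, the chance of missing them all would be 0.85 to the twentieth power, about 4 percent. An occasional affected fish could slip through, but a common problem is unlikely to, and blind scoring with replicate tanks makes the comparison credible. The scale also measures the relevant property, since a score of 1 means very slight adhesions that separate easily. Those should add little resistance beside the gut's normal attachments.

Yes, I would expect mostly scores of 0–1, much like the controls, and I am quite confident of that forecast. Go ahead with the blind examination as planned and, if it meets your criterion, offer the engineers the remaining carcasses.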